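Can waiting longer make an effect smaller?

When certain oily drug formulations are digested in a test vessel, the drug in the watery phase drops sharply within minutes, then partly returns. The cause is unconfirmed, but sampling only at the end understates the drop.

When dog stem cells are turned into blood, progenitors appear at about a week and can disappear two days later, for reasons unknown. Extra days yield more floating cells, mostly of the red lineage. Both processes outrun a late sample.

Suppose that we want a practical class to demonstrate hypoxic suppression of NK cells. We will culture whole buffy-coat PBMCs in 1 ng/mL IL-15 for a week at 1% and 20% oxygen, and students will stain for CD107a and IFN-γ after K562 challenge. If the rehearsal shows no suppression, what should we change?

The class sees only the end of a continuing process, by which time an early contrast may have closed.

- The suppressed response matches the drug's dip and the progenitor wave.
- The week's culture matches the final digest and the delayed harvest.
- The false lesson would be that oxygen makes no difference.

Unlike the drug's recovery, this convergence need not mean that anything has recovered.

Seed three days before the class. Whole PBMCs show both deficits then, whereas on day 7 degranulation is similar and IFN-γ is reversed, probably because normoxic cells produce less after dividing. Don't purify the NK cells to sharpen the result, since enriched cells show little gap on either day. Challenge for five hours at each culture's oxygen level. If the timetable demands a week, measure target killing, which remains reduced.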